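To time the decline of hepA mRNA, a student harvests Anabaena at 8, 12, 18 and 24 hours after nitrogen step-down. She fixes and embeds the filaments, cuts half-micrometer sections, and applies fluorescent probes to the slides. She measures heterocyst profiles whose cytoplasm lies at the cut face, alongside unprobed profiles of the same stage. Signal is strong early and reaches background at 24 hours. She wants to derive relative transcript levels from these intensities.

Measured intensity is I = B + c × A × M, where B is background, c is a constant, A is probe access and M is transcript abundance. In whole, ethanol-permeabilized heterocysts, the envelope apparently lowers A temporarily near 24 hours, which makes later sampling necessary. Here, sectioning exposes the cytoplasm, so the envelope cannot govern access and A can be treated as constant.

Subtracting stage-matched background and dividing gives

M(t)/M(8 h) = [I(t) − B(t)]/[I(8 h) − B(8 h)].

She can plot this ratio and report hepA mRNA as below detection by 24 hours, without extending the series.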